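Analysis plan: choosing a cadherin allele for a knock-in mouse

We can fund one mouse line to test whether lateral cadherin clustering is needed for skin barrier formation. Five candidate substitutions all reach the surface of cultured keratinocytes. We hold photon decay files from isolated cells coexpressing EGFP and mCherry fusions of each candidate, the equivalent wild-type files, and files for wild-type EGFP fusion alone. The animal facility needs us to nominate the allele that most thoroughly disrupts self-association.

Nomination will wait until each candidate has its own donor-only measurement. A substitution far from a flexibly attached EGFP can move its unquenched lifetime by a few tenths of a nanosecond, which rivals FRET itself. Against the wild-type reference, a candidate with a lengthened baseline could look fully disrupted while clustering normally, and we would make the wrong mouse. Surface delivery does not exclude such shifts, whose cause and frequency are unknown.

**Acquisition.** Each new session will include twelve transfections, covering all six variants with and without matching acceptor, plus a non-interacting membrane control.

**Baseline review.** We will first compare donor-only lifetimes at the plasma membrane under fixed settings. Differences beyond replicate scatter will trigger construct verification and an emission scan. Shifted emission will require reassessing crosstalk, detection corrections and the Förster radius. Baselines will be pooled only if they agree to well within the differences that would decide the nomination.

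**Primary outcome.** For each variant, E = 1 − τDA/τD, using its own amplitude-weighted paired and donor-only lifetimes. Negative values will prompt a check for a mismatched reference.

**Expression.** We will span donor-to-acceptor ratios from 1:1 to 1:40, measure actual expression, keep surface density low and compare with the crowding control.

**Assembly size.** Cell averages cannot resolve this, so we will pool membrane photons and divide each variant's normalized paired decay by its own normalized donor-only decay. We will fit ε(t) = (1 − Σxᵢ) + Σxᵢ exp(−kᵢt), where xᵢ are donor fractions and kᵢ are transfer rates, accounting for instrument response and adding components only as residuals require. The plateau estimates donors without detectable transfer. We will then plot Σxᵢ[kᵢτD/(1 + kᵢτD)]/Σxᵢ against acceptor fraction. A flat trend with a growing active fraction supports dimers, while a rise suggests larger assemblies if crowding is excluded. Exact stoichiometry will remain model-dependent.

**Decision.** We will favor the allele whose correctly referenced efficiency lies nearest the crowding control. Because reduced FRET can leave dimers intact, independent support such as co-immunoprecipitation is required before ordering.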